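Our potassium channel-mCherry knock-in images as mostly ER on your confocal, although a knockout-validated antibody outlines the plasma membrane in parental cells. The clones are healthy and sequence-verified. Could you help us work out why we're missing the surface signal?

The mCherry fusion is most likely being retained in the ER, given that the untagged channel reaches the surface. A tag can mask an export or PDZ-binding motif, or hinder folding and subunit assembly, even in healthy, correctly edited clones.

1. Stain parental and knock-in cells together with your validated antibody. If only the parental cells have a rim, trafficking has changed. Surface biotinylation or patch clamping can confirm it.
2. If both have a rim, a bright ER pool may be hiding weak surface mCherry. Bring live cells and a far-red membrane stain, and we can image at 561 nm with a high-NA objective and a pinhole of one Airy unit, using parental cells to set background.
3. If the rim still lacks mCherry, blot for both channel and tag, and check zygosity. Cleavage or an untagged allele could supply nonfluorescent surface channels.

For retention, move the tag to the other terminus or away from known motifs, with a flexible linker of 10 to 20 residues. Try mEGFP or a small HA or ALFA tag, testing at low expression before editing again. If both ends matter, HA in an extracellular loop has worked for several potassium channels.

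In the meantime, use antibody staining of parental cells for localization, and treat functional data from these clones cautiously.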